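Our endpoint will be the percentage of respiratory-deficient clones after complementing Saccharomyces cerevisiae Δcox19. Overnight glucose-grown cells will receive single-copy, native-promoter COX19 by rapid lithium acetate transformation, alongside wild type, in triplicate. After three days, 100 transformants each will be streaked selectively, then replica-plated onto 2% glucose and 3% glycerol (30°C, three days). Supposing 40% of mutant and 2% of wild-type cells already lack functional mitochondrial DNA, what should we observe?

I start with what the plasmid can repair. COX19 restores a nuclear-encoded cytochrome oxidase assembly factor, but it cannot replace missing mitochondrial DNA. Only cells that retain a functional mitochondrial genome should regain growth on glycerol.

Could lithium acetate and heat shock create deficient clones? They might add a few, but distorting a 40% figure seriously would require conversion of a sizeable share of the remaining cells. That is unlikely after a brief, routine transformation, and general damage would show up in the wild type. Later loss within a growing colony matters little, because a streak containing plenty of competent cells still grows on glycerol.

I also wonder whether petites would be under-recovered. They form smaller colonies, so I would pick regardless of size. However, all the mutant cells are non-respiring when transformed, which limits differences in uptake, and three days on glucose should normally reveal both types.

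I expect essentially all streaks to grow on glucose, with roughly 40 of 100 complemented mutant clones and about 2 of 100 wild-type clones failing on glycerol. Sampling alone would give about 30–50 and 0–5 per replicate, respectively. The excess would mainly reflect mitochondrial DNA defects already present before complementation.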